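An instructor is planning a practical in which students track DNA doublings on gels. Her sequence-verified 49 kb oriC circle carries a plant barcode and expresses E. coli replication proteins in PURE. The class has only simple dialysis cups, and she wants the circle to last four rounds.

The notable detail is that a short series starts from intact DNA.

**Must faster, smaller circles take over because proteins are shared?** No. They must first form, probably by breakage and religation, and that can be limited without droplets.

**What should she add?** She should use 8% (w/v) dextran 200,000 inside and outside the cups, every round, to suppress them.

**How can she check, given the thin evidence?** She should run all four rounds with and without dextran, compare full-length yields and lower bands, and sequence the final DNA.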